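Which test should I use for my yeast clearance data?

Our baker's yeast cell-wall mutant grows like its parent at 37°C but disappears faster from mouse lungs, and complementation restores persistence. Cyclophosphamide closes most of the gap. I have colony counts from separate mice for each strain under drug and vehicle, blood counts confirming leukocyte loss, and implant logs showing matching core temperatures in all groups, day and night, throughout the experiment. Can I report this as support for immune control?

Yes. Such rescue can mislead when cyclophosphamide cools mice by about 1°C, sparing a mutant that grows at 37°C but fails near the nightly peak of almost 38°C. Your implants show matching temperatures around the clock, so cooling cannot explain your rescue.

Go ahead and fit log10 burden against strain, treatment and their interaction. Report how much the parent-minus-mutant gap shrinks under treatment, with its confidence interval. A clear reduction supports immune control, with the usual qualification that cyclophosphamide acts broadly and does not identify the responsible cells.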